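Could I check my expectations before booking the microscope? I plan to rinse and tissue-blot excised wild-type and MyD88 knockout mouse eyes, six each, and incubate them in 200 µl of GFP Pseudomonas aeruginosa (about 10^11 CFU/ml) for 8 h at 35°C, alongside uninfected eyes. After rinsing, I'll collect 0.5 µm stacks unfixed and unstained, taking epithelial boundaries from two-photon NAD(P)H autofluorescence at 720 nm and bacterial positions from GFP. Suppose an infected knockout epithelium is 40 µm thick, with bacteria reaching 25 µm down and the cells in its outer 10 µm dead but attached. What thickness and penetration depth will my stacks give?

I'll picture myself as a surface cell in that knockout eye. I lose my tears at excision, get scraped by tissue paper, and then spend eight hours under a dense suspension that consumes oxygen and attacks my membrane. While I stay intact, I keep my NAD(P)H, and hypoxia may even brighten me. Once I die and become permeable, I stop regenerating it, and what remains oxidises or leaks away, helped by the final rinse. I reach the microscope attached but largely dark.

Would that move the measured boundary? One flat dead cell would hardly matter, but 10 µm is a quarter of this epithelium and twenty optical steps. Uninfected eyes won't correct the error, because their surface cells mostly survive, and wild-type eyes may lose a different amount.

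Could something else keep the layer visible? Keratin and bacterial autofluorescence may leave a faint or patchy glow, but I wouldn't expect a boundary drawn from bright cellular NAD(P)H to include it. Meanwhile, bacteria in that layer will still show GFP and seem to float above the tissue.

I therefore expect your stacks to give a thickness of about 30 µm and penetration of about 15 µm, instead of 40 and 25 µm. Bacteria will seem to have crossed 50% of the epithelium rather than 62.5%, and dead cells could be misread as shed. I would add confocal reflectance to locate the physical surface without staining, measure depth from there, and confirm the dead layer with propidium iodide in a few eyes.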